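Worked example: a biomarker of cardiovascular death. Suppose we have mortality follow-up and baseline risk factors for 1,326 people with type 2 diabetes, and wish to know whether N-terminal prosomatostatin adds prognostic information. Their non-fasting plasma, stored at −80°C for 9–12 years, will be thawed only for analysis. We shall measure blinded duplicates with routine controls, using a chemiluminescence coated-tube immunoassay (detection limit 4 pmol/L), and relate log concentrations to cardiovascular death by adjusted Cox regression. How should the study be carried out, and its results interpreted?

If I follow a molecule of this peptide, I see it circulating at a level set by secretion and clearance, then waiting in a blood tube until centrifugation. Proteases have their best opportunity during that wait, although this precursor fragment is much longer-lived than mature somatostatin, which disappears within minutes. It then freezes once, spends a decade at −80°C with enzymatic activity essentially stopped, and thaws shortly before meeting the antibodies.

Could freezing and thawing cleave or aggregate it? It briefly encounters concentrated salts and shifting pH, but it is extremely dilute, surrounded by protective plasma proteins, and needs only to keep its epitopes accessible. A uniform proportional loss would merely shift every log concentration, leaving the hazard ratio unchanged. To mislead me, losses would have to vary substantially relative to the differences between people, or track their outcomes. Neither is likely after one thaw, so I expect the ranking to survive.

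I also wonder what set its level before collection. Meals may add scatter, probably weakening an association modestly. Kidney function matters more, since reduced filtration tends to raise circulating peptide fragments and also predicts cardiovascular death. That could explain much of a crude association, but the planned adjustment can address it.

I would therefore proceed as designed. I would thaw samples uniformly, mix and clarify them, and assay them promptly, spreading outcomes and storage times across runs and prespecifying how to handle values below 4 pmol/L. I would report the hazard ratio per doubling, first adjusted for age and sex, then for smoking, blood pressure, lipids, HbA1c, diabetes duration, prior cardiovascular disease, eGFR and albuminuria, censoring other deaths and checking proportional hazards. An association that persists and improves discrimination or calibration supports added prognostic value, without establishing causation. If it vanishes on adjustment, I would conclude that the marker largely repeats known risk information, and would not blame the thaw.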